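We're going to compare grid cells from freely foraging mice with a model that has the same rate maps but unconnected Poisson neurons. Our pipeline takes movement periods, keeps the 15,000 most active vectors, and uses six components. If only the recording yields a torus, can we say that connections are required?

You would be inferring a requirement from failure at one setting, but removing a component can simply move the setting that works. Bacterial mutants can appear to lose indole's protection against an antibiotic, then regain it at a different indole dose.

Your selection rule is that single dose, and it disadvantages the model, so connections could look essential when they aren't.

Plain Poisson grid cells show their torus in random samples. Rat recordings largely lose theirs there and need high-activity vectors, probably because of shared oscillations. Mice need checking. Apply both rules to both datasets, and include unconnected cells driven by a common oscillation as a control. A torus in either model, under either rule, would refute the requirement.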